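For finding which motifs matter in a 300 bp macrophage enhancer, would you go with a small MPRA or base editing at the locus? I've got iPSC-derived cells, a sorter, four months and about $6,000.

I'd choose a small MPRA. It can disrupt every motif, whereas base editing is limited by PAMs and editable bases, and establishing it could consume your four months.

1. In month one, design about 200 variants: two different disruptions per motif, a 10 bp substitution scan, motif pairs, and wild-type and scrambled controls. Aim for 30 or more barcodes each, and check synthesis length limits, since adapters take you past 300 bases.
2. Meanwhile, start differentiation and confirm that the wild-type reporter works in your macrophages. Use lentivirus with Vpx particles to overcome SAMHD1 restriction, as plasmid transfection is inefficient and activates these cells.
3. In month two, clone the library and map barcodes to variants.
4. In month three, transduce three independent batches, aiming for at least 100 integrations per barcode. Wait about a week, apply any relevant stimulus, and sequence RNA and DNA barcodes.
5. Keep month four for analysis and testing the best hits at the locus with Cas9 ribonucleoproteins.

Allow roughly $1,500 for synthesis and cloning, $2,500 for cells and virus, and $1,200 for sequencing, leaving a small reserve. If delivery fails in the pilot, screen in THP-1 cells and validate in yours.

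Base editing becomes the better choice if you already have a working editor in these cells and a target gene with a clear, sortable readout.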